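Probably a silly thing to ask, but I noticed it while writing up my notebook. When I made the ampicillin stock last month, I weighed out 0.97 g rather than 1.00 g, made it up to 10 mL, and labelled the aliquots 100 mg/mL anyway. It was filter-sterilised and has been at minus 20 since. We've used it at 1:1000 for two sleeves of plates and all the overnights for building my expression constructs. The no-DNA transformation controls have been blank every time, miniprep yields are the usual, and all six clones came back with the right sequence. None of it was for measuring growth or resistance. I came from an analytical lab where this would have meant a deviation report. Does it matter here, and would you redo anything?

It doesn't matter here, and I wouldn't redo anything. Your stock is 97 mg/mL, giving 97 µg/mL in use, and routine ampicillin selection works at 50 to 100 µg/mL. A 3% difference is smaller than the ordinary losses from warm agar and plate storage. Your blank controls show that selection worked, and the sequencing confirms the constructs.

Just write "0.97 g in 10 mL, actual 97 mg/mL, labelled 100" in your notebook, which is all the deviation report this needs, and keep using the aliquots at 1:1000.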